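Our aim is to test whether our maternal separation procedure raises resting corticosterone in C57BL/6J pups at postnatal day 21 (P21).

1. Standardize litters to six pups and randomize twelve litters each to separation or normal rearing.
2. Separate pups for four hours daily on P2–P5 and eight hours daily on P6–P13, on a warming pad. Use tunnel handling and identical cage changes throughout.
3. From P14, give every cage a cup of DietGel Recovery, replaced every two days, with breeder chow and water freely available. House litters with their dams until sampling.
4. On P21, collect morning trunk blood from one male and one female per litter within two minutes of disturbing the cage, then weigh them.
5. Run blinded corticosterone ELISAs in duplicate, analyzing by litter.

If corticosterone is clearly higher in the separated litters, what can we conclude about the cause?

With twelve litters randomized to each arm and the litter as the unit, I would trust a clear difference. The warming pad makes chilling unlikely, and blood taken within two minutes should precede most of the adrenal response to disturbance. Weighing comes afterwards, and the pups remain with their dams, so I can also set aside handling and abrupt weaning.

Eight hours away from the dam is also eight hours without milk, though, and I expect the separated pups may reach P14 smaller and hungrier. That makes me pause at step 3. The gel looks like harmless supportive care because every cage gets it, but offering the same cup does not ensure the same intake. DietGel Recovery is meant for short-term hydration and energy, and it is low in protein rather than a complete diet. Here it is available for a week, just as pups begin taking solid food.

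What matters, then, is what else the pups can eat that week. The same step answers this, because both groups remain with their dams through P21 and have breeder chow freely available. Pups that are ready for solids have a complete diet, and those that lag behind still have milk. Gel malnutrition would be a serious alternative explanation if separated pups lost their dams early and had nothing else to eat, but no pup in this design depends on the cup.

Since the food on offer is identical and litters are randomized, any systematic difference in intake would itself follow from separation. The same holds for milk missed during the daily sessions, which belongs to the treatment being tested.

A clear rise can therefore be attributed to the separation procedure as a whole, although the experiment will not say which part of that procedure is responsible. I would go ahead with the feeding and sampling as planned, and report such a result as showing that this procedure raises resting corticosterone in C57BL/6J pups at P21.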